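An eyelid closure threshold is meant to pick out a mouse's learned blinks so that they can be timed. Set low, it admits random flickers too, which weigh most in animals that seldom give a real response. Their timing then looks faulty. My general note is that identical processing can treat unlike groups unequally.

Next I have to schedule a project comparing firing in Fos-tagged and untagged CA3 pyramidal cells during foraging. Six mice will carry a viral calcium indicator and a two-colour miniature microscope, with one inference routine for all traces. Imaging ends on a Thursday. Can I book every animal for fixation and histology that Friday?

Fixation would commit me to a measure that I haven't checked in each group, and any second trait affecting it would pass for biology. Learning strength distorts blink timing, and transient size per spike could distort my rates, hiding extra firing in tagged cells. A stricter threshold helps with blinks, but here it could discard more real spikes.

In CA1 slices, Fos-induced cells give smaller transients per spike with similar kinetics, so equal inferred rates probably mask higher or differently patterned firing. For CA3 I can only suspect this, and testing needs living tissue. I'll reserve animals for acute slices at the same delay after tagging, image counted spikes and bursts in neighbouring tagged and untagged cells, and compare integrated ΔF/F per spike before fixing that tissue.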